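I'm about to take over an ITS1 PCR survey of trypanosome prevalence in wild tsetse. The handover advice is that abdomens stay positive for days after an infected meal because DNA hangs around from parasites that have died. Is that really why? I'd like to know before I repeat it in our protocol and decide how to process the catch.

That explanation is possible, but it has not been shown. Live, immature midgut infections could also produce the signal, and heads would miss those. What I have to work with is a bench observation about timing: detection lasts up to about eight days in the abdomen and about one in the head. With wild flies feeding some three or more days apart, leaving out abdomens should reduce the positives that come from meals.

I can test that choice without settling the cause. I'll record visible blood meals and, for a subset, amplify the head plus proboscis and the abdomen separately. If abdomen-only positives concentrate in fed flies and head positives don't, I'll use heads. If head positives follow feeding too, I'll exclude freshly fed flies. If abdomen-only positives turn up often whatever the feeding state, I'll arrange dissections of fresh midguts.

The protocol will give the timing and describe dead parasites as one possibility. Should the paired run prove impractical, I'll screen the head plus proboscis and write up positives as detections of parasite DNA.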